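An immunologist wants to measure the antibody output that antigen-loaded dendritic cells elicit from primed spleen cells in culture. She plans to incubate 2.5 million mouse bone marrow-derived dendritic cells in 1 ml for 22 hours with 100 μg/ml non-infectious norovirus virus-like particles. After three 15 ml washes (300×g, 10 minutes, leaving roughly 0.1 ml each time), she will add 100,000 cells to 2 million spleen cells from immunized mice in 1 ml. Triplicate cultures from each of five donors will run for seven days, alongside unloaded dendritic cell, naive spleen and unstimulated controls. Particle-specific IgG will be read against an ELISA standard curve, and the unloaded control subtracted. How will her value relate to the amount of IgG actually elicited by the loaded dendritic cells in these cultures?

Pulsing and washing was developed largely for soluble proteins and peptides, and it assumes that free antigen stays in the supernatant while cells pellet. Norovirus-like particles are much larger, but at roughly 40 nm they still sediment negligibly at 300×g in ten minutes. Each wash therefore dilutes them about 150-fold, or about three million-fold overall. Of the original 100 μg, roughly 30 pg remains, and only 4% of that accompanies the transferred cells. About a picogram per culture is far too little to drive a competing response or absorb measurable antibody, even if washing is a hundred times less efficient.

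The ELISA also assumes that secreted antibody remains free. Multivalent particles carried on or released from the dendritic cells could bind some IgG, and subtracting the unloaded control would not correct that. If the cells retained roughly 0.1 to 1% of the dose, each culture would receive 4 to 40 ng. However, most would be internalized and undergoing degradation, with several more days for clearance before antibody secretion peaks. The accessible remainder should bind at most a few nanograms, against a rough expectation of tens to hundreds for a productive recall response. This would matter mainly near the detection limit. Any B cell stimulation by that cell-borne antigen is part of what loaded dendritic cells elicit.

Her background-subtracted value should therefore approximate the particle-specific IgG actually elicited and accumulated over seven days, expressed in equivalents of her ELISA standard, with no substantial bias from carried-over antigen.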